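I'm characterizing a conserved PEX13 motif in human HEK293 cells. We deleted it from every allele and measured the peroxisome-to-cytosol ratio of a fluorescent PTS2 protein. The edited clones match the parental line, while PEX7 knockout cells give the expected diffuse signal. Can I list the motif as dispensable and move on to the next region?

So far you can say only that no defect was detected at native PEX7 levels. PEX7 is reused, and cells may have enough to spare that delivery continues while much of it gets stuck. Your knockout shows that PEX7 is needed, but says nothing about how much.

The decisive experiment is a partial knockdown. Titrate PEX7 siRNA in parental cells and choose a strong reduction that leaves import working. Tenfold is a starting target, but it rests on limited yeast evidence, so find your own level. Bring the edited clones to the same abundance, confirmed by immunoblot, and measure PTS2 and PTS1 ratios with and without knockdown. If only the depleted mutant loses PTS2 import, with PTS1 intact, report that the motif is required when PEX7 is limiting. Loss of both suggests a general problem.

Also fractionate untreated cells. Clear the lysate, pellet the organelles, and compare the share of PEX7 in each line's pellet. An excess in the mutant suggests failed return to the cytosol, although placing it inside peroxisomes requires protease protection.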